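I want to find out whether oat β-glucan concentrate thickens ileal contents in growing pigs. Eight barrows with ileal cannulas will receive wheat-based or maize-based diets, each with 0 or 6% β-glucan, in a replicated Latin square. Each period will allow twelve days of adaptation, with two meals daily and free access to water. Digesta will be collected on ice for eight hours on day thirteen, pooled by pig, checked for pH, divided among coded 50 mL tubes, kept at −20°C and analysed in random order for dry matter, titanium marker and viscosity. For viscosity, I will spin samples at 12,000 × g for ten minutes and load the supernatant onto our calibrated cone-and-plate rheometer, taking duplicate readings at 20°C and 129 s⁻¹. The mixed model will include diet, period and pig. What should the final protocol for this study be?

The step that worries me is the freezer. Dry matter and titanium will survive −20°C, but supernatant viscosity depends on how much long-chain β-glucan is still dissolved when I spin the sample. As ice forms, the polymer becomes concentrated in the remaining liquid, where its chains can associate into aggregates that may not redissolve on thawing. At 12,000 × g I would then pellet part of the material I am trying to detect. I can't predict the size of the loss, but it would probably be greatest in the supplemented diets, so real thickening could look small or absent. Coding and random order would not correct that, and reheating the samples would not reliably restore their original state.

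Microbial enzymes could also shorten the chains during collection, although ice should slow them enough over eight hours, provided the pool doesn't then sit overnight. Any breakdown inside the pig is part of the answer I want. Wheat arabinoxylans will raise background viscosity, but each cereal has its own control. Carryover seems unlikely after twelve days of adaptation, and pooling should smooth out much of the variation from meals and drinking. Readings at 20°C and 129 s⁻¹ won't equal viscosity in the gut, but they should rank the diets fairly as a standardised measure of the liquid phase.

I will keep the design and move the viscosity measurement to fresh digesta on day thirteen. As soon as each pig's pool is mixed and its pH recorded, I will take a coded aliquot, spin it cold at 12,000 × g for ten minutes, bring the supernatant to 20°C and read it in duplicate, finishing all eight pigs in random order within about two hours. Only the tubes for dry matter and titanium will be frozen. The model stays as planned, with diet and period fixed and pig random.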